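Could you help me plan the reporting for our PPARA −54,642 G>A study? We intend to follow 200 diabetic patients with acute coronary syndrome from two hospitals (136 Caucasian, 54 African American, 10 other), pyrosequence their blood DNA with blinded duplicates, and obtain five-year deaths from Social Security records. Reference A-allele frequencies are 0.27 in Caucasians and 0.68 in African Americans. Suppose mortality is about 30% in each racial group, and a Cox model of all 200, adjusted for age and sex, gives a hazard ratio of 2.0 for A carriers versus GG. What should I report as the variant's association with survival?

Report that A carriers had about twice the hazard of death over five years compared with GG patients (hazard ratio 2.0, adjusted for age and sex), together with its 95% confidence interval.

The natural question is whether pooling racial groups created the association, since your allele frequencies imply that roughly 47% of Caucasians and 90% of African Americans carry A. Carriers will therefore be disproportionately African American. For that imbalance to produce a spurious doubling, however, African American patients would need substantially higher mortality than Caucasian patients. Yours is about 30% in each group, so mixing them in different proportions cannot explain the excess deaths among carriers. The ten remaining patients are too few to alter this. You can show mortality by race and a race-adjusted estimate alongside the main result, and I would expect that estimate to be similar or slightly higher.

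With about 60 deaths, the confidence interval will be roughly 1.1 to 3.6, although you should quote the one from your fitted model. Include the numbers of patients and deaths by genotype, Kaplan–Meier curves, concordance of the blinded duplicates and Hardy–Weinberg checks within each racial group.

Suitable wording would be: "Among diabetic patients with acute coronary syndrome, carriage of the PPARA −54,642 A allele was associated with higher five-year all-cause mortality (age- and sex-adjusted hazard ratio 2.0 versus GG). Mortality was similar across racial groups."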